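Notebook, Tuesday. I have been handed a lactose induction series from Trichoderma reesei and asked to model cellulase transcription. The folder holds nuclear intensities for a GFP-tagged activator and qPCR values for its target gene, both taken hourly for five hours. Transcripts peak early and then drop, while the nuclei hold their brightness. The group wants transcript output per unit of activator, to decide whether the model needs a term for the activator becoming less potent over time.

Nuclear brightness counts fluorescent GFP, whether or not an activator is still attached. The tag withstands proteolysis, and in this fungus it seems to stay in the nucleus once released, although that is partly inferred. My denominator could therefore be falling unseen. Dividing by brightness would make ordinary protein loss look like declining potency, and I would add a mechanism that may not exist.

I need a repeat series in which images, RNA and frozen biomass come from the same flask at the same moments. I will extract cold with protease inhibitors, load about 20 µg per lane, and probe a Western blot for GFP from the fusion down to 27 kDa. A stable fusion processed alongside will help reveal damage during extraction.

For each hour, I will calculate full-length signal over total GFP-specific signal. If this stays high, I can keep the intensities. If it sinks, my denominator becomes the loading-normalized full-length band from nuclear fractions. Should transcripts simply follow that band, these data give me no reason to add a potency term.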